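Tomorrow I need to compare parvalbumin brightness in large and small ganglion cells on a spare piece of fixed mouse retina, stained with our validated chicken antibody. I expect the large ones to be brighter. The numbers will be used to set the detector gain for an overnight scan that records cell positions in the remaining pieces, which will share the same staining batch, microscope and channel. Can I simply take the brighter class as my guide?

I would need more than this stain if I were going to say that large cells make more parvalbumin. They can be bright with one staining setup and dim with another in reporter retina, so that claim would call for a second antibody, reporter-free tissue and a dye swap.

But these numbers only set the gain. I need to know how much light this particular stain sends to this particular detector, and I'll be measuring exactly that. Whatever makes a class bright, it will be the first to saturate. Another antibody's ranking would have no bearing on the setting, and one validated stain is sufficient for locating clearly labeled cells.

I'll look through several fields at the laser power, pinhole and scan speed planned for the night. I'll find the brightest somata, set the gain to leave them comfortably below saturation, and make sure the faintest positive cells still stand clear of background. Then I'll save the settings with the antibody details and start the scan.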